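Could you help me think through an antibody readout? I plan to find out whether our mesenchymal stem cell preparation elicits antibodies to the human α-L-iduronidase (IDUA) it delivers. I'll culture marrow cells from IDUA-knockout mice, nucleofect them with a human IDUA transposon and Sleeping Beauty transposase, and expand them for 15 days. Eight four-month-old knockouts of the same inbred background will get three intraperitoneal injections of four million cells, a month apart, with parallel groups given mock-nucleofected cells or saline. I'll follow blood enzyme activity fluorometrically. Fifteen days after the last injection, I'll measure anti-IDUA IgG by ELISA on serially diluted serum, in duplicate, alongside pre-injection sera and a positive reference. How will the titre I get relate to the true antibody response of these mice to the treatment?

The first thing I'd weigh is whether IDUA from the cells could occupy the antibodies and hide them from your ELISA. As a rough, generous estimate, four million cells might release a microgram or a few per day. The enzyme is cleared from blood within minutes to hours, and most injected cells disappear over days to a couple of weeks. By your bleed, circulating enzyme should be at nanograms per millilitre or less, whereas an established IgG response is typically tens to hundreds of micrograms per millilitre. Masking needs comparable molar amounts, so it should matter only for a very weak response. Timing also suits you, since day 15 after a third exposure is near the IgG peak, and serial dilution handles plate saturation.

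I also wondered whether knockout MSCs might be less immunosuppressive than normal ones. They might, but the transfected cells make IDUA and can cross-correct their neighbours. More importantly, any such defect would change the response the mice actually make, and the ELISA would report that correctly. It would matter only if you generalised to all MSCs.

If you culture in bovine serum, repeated injections could also raise antibodies to bovine proteins, which can give substantial signal on BSA-blocked plates. Your mock-cell group would reveal this, and a non-bovine blocker and diluent avoid it.

Your titre should therefore be a faithful relative measure of the circulating anti-IDUA IgG elicited by this preparation. I'd expect clear titres in treated mice, since they lack the enzyme and repeatedly encounter a human protein, with mock and saline groups near baseline. Read endpoints against a cutoff set from the pre-injection sera and align plates with your positive reference. The titre measures binding, so it won't by itself show neutralisation or explain a fall in blood enzyme activity.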